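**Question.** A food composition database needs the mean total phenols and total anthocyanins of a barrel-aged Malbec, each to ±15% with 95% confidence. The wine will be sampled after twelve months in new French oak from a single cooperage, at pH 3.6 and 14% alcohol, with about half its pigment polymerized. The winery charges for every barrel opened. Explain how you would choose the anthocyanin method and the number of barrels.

**Model answer.** The first thing to ask of a candidate method is whether it reaches its target by removing a large background from a total. Where the background accounts for most of that total, minor variation in either becomes major variation in the result. The method can therefore determine how many samples are needed.

The familiar sulfite-bleaching assay is of this kind. Its total is pigment color in acid, and its background is scaled sulfite-resistant color, which is substantial in this Malbec. Probably because of this, its between-barrel coefficient of variation (CV) can be 30–50% even within a cooperage, compared with about 3% for total phenols. The three or four barrels adequate for phenols could put a badly wrong anthocyanin value in the database. At a CV of 37%, the required precision would mean paying for about 26.

I would therefore begin with a pilot, dividing samples from individual year-old barrels among bleaching, HPLC and the pH-differential assay. The last two can yield 3–10% in other wines, but that evidence is thin and the reason is unknown. For each method I would solve n = (t × CV/15)², using n − 1 degrees of freedom and rounding up. A CV of 10% calls for about five barrels. I would then use the cheapest combination that meets the target, and report the method with the interval achieved.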